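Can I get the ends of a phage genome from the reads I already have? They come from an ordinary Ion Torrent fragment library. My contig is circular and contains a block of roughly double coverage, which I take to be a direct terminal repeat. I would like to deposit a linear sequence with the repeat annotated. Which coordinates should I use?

Most people pick the read-edge peaks beside the coverage steps, but underrepresented terminal DNA displaces both signals together. Even a sharp, repeatable peak can sit around 75 bp inside one end while the other is accurate. Evidence for that size is limited, so test both of yours. Sanger-sequence virion DNA with outward primers 150–250 bp inside the repeat boundaries. Look for halved signal and an untemplated A, and take the preceding base. Until then, annotate the ends as approximate and the repeat length as a likely minimum.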